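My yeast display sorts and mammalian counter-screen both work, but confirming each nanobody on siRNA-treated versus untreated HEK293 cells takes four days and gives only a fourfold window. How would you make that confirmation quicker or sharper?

I'd replace the siRNA step with a CRISPR knockout pool, made once and banked. Your fourfold window probably reflects residual target, so even a perfect nanobody can't do better. With knockout cells ready, confirmation takes an afternoon.

- Deliver Cas9 ribonucleoprotein with two or three guides against an early shared coding exon. Allow seven to ten days for the protein to disappear, then sort negative cells using a validated antibody or an already confirmed nanobody. Verify editing by sequencing and freeze plenty of vials. Expect about three weeks overall, with no cloning needed.
- Label the parental cells with a CellTrace dye, mix them equally with knockout cells and stain them in the same well. This removes differences in staining and washing. Swap the labelled population once to check for dye effects.
- Use about 100,000 cells per well in a 96-well plate, with nanobody at 1, 10 and 100 nM for 30 to 60 minutes on ice. Excess nanobody raises background and narrows the window.
- Detach with EDTA to protect epitopes, and include a viability dye, an irrelevant nanobody and a known binder. Compare background-subtracted medians.

Before starting, check where your siRNA-treated cells sit relative to an irrelevant nanobody control. If they are well above it, a knockout should help considerably. If they are already close, signal is the limit, so use PE or APC detection, an Fc fusion for fast-dissociating binders, or a line that expresses more target.

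If the target is essential, or you need something this week, transiently express it with a GFP marker in CHO cells, provided the nanobodies don't bind untransfected CHO. That usually gives a large window in 24 to 48 hours. It doesn't establish binding at endogenous levels, so keep the siRNA test for the finalists and run them together from one batch of cells, with non-targeting siRNA as the comparator in place of untreated cells.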